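Every responding system has a point below which it stays quiet, and a recipe that clears that point for one system may miss it for the next. To label scattered neurons, people inject a dilute vector that switches on a second, fluorescent one. The dilution that serves the hippocampus can leave cerebellar Purkinje cells unlit, probably because switching takes more copies there. They are given at least thirty times more.

Similarly, yeast has two related complexes that link membranes, HOPS and CORVET. On vesicles made for HOPS, CORVET appears to do nothing. Keep the other lipids suitable, raise one signalling lipid five- to tenfold, and it works. Each apparent inability is really a larger requirement.

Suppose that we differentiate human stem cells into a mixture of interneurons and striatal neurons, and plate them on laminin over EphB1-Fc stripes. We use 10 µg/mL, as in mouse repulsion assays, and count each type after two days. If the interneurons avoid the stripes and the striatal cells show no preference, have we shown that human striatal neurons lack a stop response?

Our coating corresponds to the hippocampal dilution and the HOPS vesicles, and our striatal cells may be the more demanding party. We could end up claiming a species difference that isn't there. Indeed, mouse striatal neurons also lie evenly at this dose, and accumulate at 50 µg/mL.

For human cells that is grounds for suspicion, and we must check, because repelling one population doesn't establish a dose for stopping another. Compare 10 µg/mL plus 30 µg/mL clustering antibody with 50 plus 80, each against matched Fc-only stripes. If protein was limiting, striatal cells should collect on the stronger EphB1 stripes while their controls stay uniform.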